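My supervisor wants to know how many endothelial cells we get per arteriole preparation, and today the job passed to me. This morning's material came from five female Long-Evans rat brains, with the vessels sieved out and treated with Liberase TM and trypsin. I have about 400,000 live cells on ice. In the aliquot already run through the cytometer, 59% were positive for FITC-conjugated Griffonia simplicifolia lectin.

Multiplying gives 236,000 cells, but those are probably smooth muscle. I could read the lectin as endothelial in mouse brain, whereas in this rat digest it binds the muscle cells and misses the endothelium. The yield I need is 400,000 times the CD31-positive fraction of live singlets, which may be only half as large.

While I still have cells, I'll combine anti-CD31-PE and the lectin in one tube. Reports are few and conflicting, so I need to see separate populations myself. If many cells take both stains, lectin alone won't identify muscle either.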